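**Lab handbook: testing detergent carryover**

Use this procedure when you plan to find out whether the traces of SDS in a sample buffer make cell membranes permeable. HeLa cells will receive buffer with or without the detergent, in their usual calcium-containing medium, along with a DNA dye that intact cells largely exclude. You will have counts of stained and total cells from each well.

The usual test is dye uptake alone, which understates mild SDS damage in budding yeast and calls for an added comparison with the chelator EGTA there. These cells are HeLa, in which uptake detects SDS damage without chelation.

1. Include detergent-free wells, because they establish background uptake.
2. Keep dye exposure and imaging identical, so that differences reflect the detergent.
3. Divide stained cells by total cells, because cell numbers vary between wells.
4. Report the increase over the control as evidence of damage. The plain assay suffices here, so leave EGTA out.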